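A hurried reader may take a higher percentage of hormone released by cultured gut glands as stronger secretion. In magnesium-free buffer, however, the glands can float off, probably because their grip depends on magnesium. If this happens during stimulation, less hormone is recovered from the cells left in the dish, which can inflate the percentage. Whenever a procedure loosens a layer unnoticed, the final reading describes a different sample from the one prepared.

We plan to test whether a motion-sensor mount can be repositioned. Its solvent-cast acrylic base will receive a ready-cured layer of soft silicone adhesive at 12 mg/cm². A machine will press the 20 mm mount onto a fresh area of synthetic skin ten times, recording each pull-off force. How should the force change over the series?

The silicone, like the glands, is assumed to be present throughout, and each pull is a chance to lose it. Force could drop as coverage shrinks, or rise if tacky acrylic is uncovered. Either would be misread as a change in the silicone's stickiness. A buffer can be replaced, but pulling is the purpose of this test, so any remedy lies in manufacture.

With acrylic drug matrices, laminated silicone can detach on removal and should instead be cured in place, where it probably wets and anchors. Whether this base behaves alike needs checking.

1. Photograph a trial mount before and after ten pulls, and inspect the skin for gel.
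2. If gel transfers, dry fresh bases to under 1% residual solvent.
3. Coat them with liquid silicone, mixed 1:1, at 15–20 mg/cm². Curing is doubtful near 10.
4. Heat at 80 °C for 20 minutes, if the base tolerates it.
5. Repeat the inspection, and interpret forces only where the silicone remains complete.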